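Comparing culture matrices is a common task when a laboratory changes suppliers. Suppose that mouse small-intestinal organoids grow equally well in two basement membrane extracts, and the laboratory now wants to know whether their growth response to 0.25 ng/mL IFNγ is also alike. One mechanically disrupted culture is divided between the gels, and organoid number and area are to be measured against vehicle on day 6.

Both sets of fragments should begin in cytokine-free medium. IFNγ given directly after disruption reduces establishment through an interaction with injury, which vehicle controls cannot subtract. Allow an equal recovery of at least 90 minutes, conveniently 24 hours, then count and dose. Refresh after two days and withdraw after about four, because five days can deplete stem cells. Evidence for this timing is narrow, so compare immediate and delayed dosing against vehicle in each gel, scoring viable organoids per fragment seeded. Persistent loss calls for longer recovery or a lower dose.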